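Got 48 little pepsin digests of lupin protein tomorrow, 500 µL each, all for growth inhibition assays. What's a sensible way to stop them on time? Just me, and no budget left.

I'd stop them with NaOH, since you need to neutralise anyway and pH 8 irreversibly inactivates pepsin. Heating can weaken antibacterial activity, as it can in lactoferrin digests. Lupin may differ, so compare heated and unheated halves of one digest at matched pH and salt.

Work out the volume of 1 M NaOH needed for a stable pH 8 on a spare digest of each condition. Start and stop the tubes in the same order, 30 seconds apart, mixing as you add, or run four racks of twelve, 15 minutes apart.

Afterwards, adjust to your assay pH and spin for 10 minutes at 10,000 g. Carry a pepsin-only blank through everything, since leftover acid or salt can mimic inhibition.

If heat proves harmless, you can stop future batches together in racked screw-cap tubes, with 10 minutes in a 90 to 95 °C water bath, then ice. Add pepsin to cold samples and start them together at 37 °C.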